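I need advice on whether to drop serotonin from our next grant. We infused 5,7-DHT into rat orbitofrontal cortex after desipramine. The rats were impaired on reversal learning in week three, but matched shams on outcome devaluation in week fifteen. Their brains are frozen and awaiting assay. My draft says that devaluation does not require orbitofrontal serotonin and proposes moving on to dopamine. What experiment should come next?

Retest devaluation before dropping serotonin. After local infusion, orbitofrontal serotonin can rebound from roughly 80% depletion at three weeks to normal by about three months, so your null result may reflect recovery. Expect the frozen samples to resemble shams.

Schedule devaluation around week three in new rats. As it begins, assay a separate, identically infused cohort with its own shams. Use 16 × (SD/difference)² + 1 rats per group, entering the early deficit, for 80% power at two-sided 0.05. Recovery timing is poorly mapped, so add another collection if testing runs long.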